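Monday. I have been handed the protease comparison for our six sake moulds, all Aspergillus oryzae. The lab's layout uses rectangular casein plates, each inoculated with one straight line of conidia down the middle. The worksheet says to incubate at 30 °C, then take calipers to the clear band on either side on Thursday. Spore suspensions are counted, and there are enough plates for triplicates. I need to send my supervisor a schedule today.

I should follow the 3 days at 30 °C with 7 days at 4 °C, and measure on Thursday of next week. A streak has an advancing front just as a round colony does, and these moulds can bury their own clearing. This Thursday's reading could make my fastest grower look like my poorest secretor.

Could I read tomorrow instead? There would probably be hardly any enzyme yet. The refrigerator lets me keep three days' worth, park the mycelium, and wait for slow digestion to push past it.

I'll match spore numbers, streak lengths, medium and depth. Before chilling, I'll trace both edges, photograph everything and bag the plates. On day 10, I'll flood with 0.4 M trichloroacetic acid to precipitate intact casein, then measure across the growth (C) and the whole cleared strip (H). Each band is (H − C)/2.

The timing isn't established for streaks, so I'll watch for edges crossing my tracings and include a known producer and a blank. Any difference we act on will need a supernatant assay.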